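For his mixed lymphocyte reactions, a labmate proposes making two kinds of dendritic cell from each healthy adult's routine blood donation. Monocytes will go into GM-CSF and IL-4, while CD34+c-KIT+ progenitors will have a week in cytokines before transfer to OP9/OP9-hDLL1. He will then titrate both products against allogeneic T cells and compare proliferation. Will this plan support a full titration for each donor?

His progenitor arm risks running short, as these cells don't expand without feeders when donors are non-mobilized. He should seed them straight onto irradiated feeders with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF, using human bone marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1 at 3:1. Putting MSCs where parental OP9 would be boosts live recovery some tenfold and makes the product more cDC1-rich.

What holds in one lab doesn't always hold in another, so he should grow OP9-based cultures alongside for a few donors. If MSCs deliver distinctly more XCR1+CLEC9A+ cells per progenitor after 14 feeder days, he should adopt them.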